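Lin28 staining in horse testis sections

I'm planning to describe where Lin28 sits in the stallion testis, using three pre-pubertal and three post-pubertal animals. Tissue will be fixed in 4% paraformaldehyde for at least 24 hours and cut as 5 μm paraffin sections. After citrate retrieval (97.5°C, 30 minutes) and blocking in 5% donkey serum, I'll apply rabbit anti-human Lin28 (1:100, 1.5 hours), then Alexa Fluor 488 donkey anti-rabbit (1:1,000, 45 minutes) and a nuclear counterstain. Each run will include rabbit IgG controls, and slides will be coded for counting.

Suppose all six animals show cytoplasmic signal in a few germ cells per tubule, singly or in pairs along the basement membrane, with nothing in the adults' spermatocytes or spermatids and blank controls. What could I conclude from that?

Single and paired cells on the basement membrane are what you would expect of undifferentiated spermatogonia, and the cytoplasm is the right place for this RNA-binding protein. Could an anti-human antibody be recognising something else in horse? IgG controls cannot exclude that, but Lin28 is highly conserved among mammals, and an unrelated target would be unlikely to reproduce both the expected cell type and compartment in all six animals.

You can reasonably conclude that Lin28 immunoreactivity marks a small subset of spermatogonia, probably undifferentiated ones, before and after puberty, and is undetectable in adult spermatocytes and spermatids. Calling those cells stem cells would require functional evidence.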